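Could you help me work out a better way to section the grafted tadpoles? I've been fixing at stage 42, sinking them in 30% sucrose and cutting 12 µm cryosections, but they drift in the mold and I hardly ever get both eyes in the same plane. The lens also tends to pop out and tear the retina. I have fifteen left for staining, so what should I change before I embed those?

I'd switch to gelatin embedding, which lets you position each head and set it in place before freezing.

1. Cut off the trunk squarely behind the graft, so the head can stand on the cut face.
2. After sucrose, infiltrate in 7.5% gelatin and 15% sucrose in PBS at 37°C for one to two hours.
3. Orient each head nose up under a dissecting scope, holding the eyes level until the gelatin sets. Chill, trim a square block and freeze in isopentane at about minus 60°C.
4. Cut at 14 to 16 µm and about minus 25°C, slowly, with a fresh blade. Check sections as the first eye appears and adjust the chuck angle to bring in the second.
5. Collect serially on charged slides and dry for an hour. Remove the gelatin in 37°C PBS before staining.

The lens pops because it is harder than its surroundings, and overfixation makes this worse. If any animals are still unfixed, limit 4% PFA to one or two hours at room temperature. If tearing persists, try 18 to 20 µm.

If you prefer OCT, blot off the sucrose, soak the heads in it for an hour, and start freezing them in a shallow layer before topping up. Either way, practice on two or three ungrafted siblings before committing your fifteen.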